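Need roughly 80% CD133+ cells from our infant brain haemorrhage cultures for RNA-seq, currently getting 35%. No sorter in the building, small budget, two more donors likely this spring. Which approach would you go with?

I'd use magnetic selection with CD133 microbeads, such as Miltenyi's. From 35%, reaching 80% is realistic, and one kit should cover your spring donors too. Try borrowing the magnet.

- Start with 5 to 10 million cells if possible, lifted with Accutase and passed through a 30 to 40 micron strainer.
- Label with beads and Fc block as the kit directs, using cold PBS with 0.5% BSA and 2 mM EDTA.
- Run the positive fraction over a second fresh MS column, which improves purity but may leave you with half the positive cells or fewer.
- Check a small aliquot by flow, using an antibody the beads don't block, and lyse the rest immediately, since purity drifts in culture.

If your spring donors are preterm infants having lavage, ask for the first syringe of bloody CSF, before any irrigation, and culture it alone. It tends to give cultures much richer in CD133 than the washings do, though you'll probably still need beads. Donors vary, so grow any washings separately and compare at passage 3.

Do a pilot on your least precious line. If viability is below about 85%, remove dead cells first, because they stick to columns. Keep some unsorted and negative cells for comparison, process every donor at a similar passage, and freeze lysates at minus 80 so you can extract and sequence together.

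If two columns fall short, or you need several markers, book a sorter at a nearby core and take the cells over on ice.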